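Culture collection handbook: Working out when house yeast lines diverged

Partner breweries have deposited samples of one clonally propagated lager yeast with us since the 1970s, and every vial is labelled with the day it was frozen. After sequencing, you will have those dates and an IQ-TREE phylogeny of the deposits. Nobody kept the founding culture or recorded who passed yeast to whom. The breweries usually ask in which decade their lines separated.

With no founder or outgroup, nothing fixes this tree's root, and how you find it affects the whole timescale.

1. Plot root-to-tip distance against freezing date only to look for temporal signal. The points share ancestry, so even a tight line can favour the wrong root.

2. Let the dating model search for the root. Convert branch lengths to substitution counts and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or enable root search in treedater or LSD. This is the crucial choice. TreeTime, or rtt followed by node.dating, roots by regression, and a misplaced root gives branches durations that their mutations contradict. Perhaps a third of clock-like datasets then fail diagnostics, compared with a few percent under joint fitting, although evidence beyond simple simulations is thin.

3. Test your fit in DiagnoDating, using predictive checks and residuals from posterior trees. These can expose conflicts, but cannot certify the decades.

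4. When a regression-rooted result fails, refit jointly and compare root positions first. Otherwise you may blame brewing conditions for apparent rate changes that the root created.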